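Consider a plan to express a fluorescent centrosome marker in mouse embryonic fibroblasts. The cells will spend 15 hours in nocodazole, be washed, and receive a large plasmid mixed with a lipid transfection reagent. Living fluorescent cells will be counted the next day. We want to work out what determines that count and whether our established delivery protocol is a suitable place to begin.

Begin with how a cell comes to be counted. It must be alive at delivery, survive until the next day and express the plasmid.

First, let N be the starting number of live cells, S the fraction surviving and T the fraction of survivors expressing the marker. Ignoring division, the yield is Y = N × S × T. A high T cannot ensure a good yield if S is small.

Second, ask when S is known to collapse after nocodazole. In a mouse embryonic fibroblast line pretreated overnight, electroporating a large plasmid at 300 V across a 4 mm cuvette kills most cells. At 250 V, after 15 hours of pretreatment, the great majority live and transfection is still efficient.

Third, derive the adjustment for that case. The ratio 250/300 is about 0.83, so someone electroporating pretreated cells would start at 83% of their customary voltage. Labs do not all see the same effect, so that person would pulse equal numbers of live cells at each voltage, with an unpulsed sample as the survival reference. With N fixed, the higher next-day count of live transfected cells identifies the larger S × T and hence the voltage to keep.

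Fourth, identify what the adjustment acts on. It changes Y only through the dependence of S and T on an electric pulse.

Fifth, compare this with our plan. We have fibroblasts, nocodazole and a large plasmid, but a lipid reagent carries the DNA into the cells. No pulse is applied, so neither S nor T contains a voltage to reduce. The factor 0.83 is a ratio of voltages and gives no reason to scale down the lipid or DNA.

We therefore prepare the complexes in the established amounts, add them to the washed cells with our ordinary controls, and count living fluorescent cells the next day.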